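When a bacterium has two routes for importing zinc, a metal-binding protein engineered to withhold only zinc can give an importer mutant a growth defect that the native protein does not. This happens in Staphylococcus aureus, which has a direct importer, AdcABC, and the Cnt system, which retrieves zinc with a secreted, broad-spectrum chelator. The host protein calprotectin has one site for zinc and another that binds zinc, manganese or ferrous iron. With that second site disabled, an adcA mutant grows worse than its parent. With wild-type calprotectin, or the variant retaining only the multi-metal site, it shows no detectable defect.

It is tempting to treat the zinc-only variant as a cleaner, milder calprotectin, since it has half the nominal zinc capacity and leaves other metals available. But using it alone would lead you to report an adcA defect that the native protein does not produce in the same assay.

One possible reason is that the metals left free hinder zinc uptake through Cnt, making cells rely more on AdcA. Alternatively, withholding those metals may hide the defect by inducing Cnt more strongly. Either way, each variant creates a different metal environment, so report its results separately.

A workable way to measure an importer's contribution against calprotectin is to compare mutant and parent across a dose series of wild-type protein. Include a mutant lacking both importers, because normal growth of a single mutant does not exclude a backup role.

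Before letting a variant stand in for the native protein, grow parent and mutant side by side with each protein at one equal, partly inhibitory dose, normalizing optical density to growth without protein. If the mutant-to-parent ratio differs between proteins, the choice affects your conclusion.

Assay conditions that work for S. aureus are 480 µg/ml protein in 38% tryptic soy broth and 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol), with 1 µM each of added manganese and zinc. The discrepancy is known for strain Newman under those conditions, and whether it occurs with other doses, media, strains or species isn't established.

The variants remain useful for asking which withheld metal matters, and Cnt mutants grow worse than their parent with all three proteins. By default, use wild-type protein for any claim about what an importer does against native calprotectin, and treat a defect seen with the zinc-only variant as a result about that variant.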